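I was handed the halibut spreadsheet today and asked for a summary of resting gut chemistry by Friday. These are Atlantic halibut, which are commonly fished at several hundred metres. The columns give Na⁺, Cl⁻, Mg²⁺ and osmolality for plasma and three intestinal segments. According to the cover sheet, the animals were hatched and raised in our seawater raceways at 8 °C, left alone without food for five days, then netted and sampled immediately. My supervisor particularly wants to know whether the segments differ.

Seawater carries more NaCl and less Mg²⁺ than a marine fish's intestinal fluid, so a sudden dose of it makes the front of the gut saltier and dilutes its magnesium. The resulting slope can pass for progressive absorption. This apparently happens when fish are reeled up from depth, even over a few minutes and even without a swim bladder. If these were freshly angled halibut, I would need animals recovered at bottom temperature, and I would call the present numbers post-capture values.

But these fish hatched in our raceways and have never been hauled through the water column. They were already quiet, fasted and at their usual temperature. There is no ascent to recover from, so immediate sampling was right and I can do the ordinary analysis.

First, I will match every sample to its fish and segment, confirm the units and look for missing entries or typing errors.

Second, I will read the bench notes to confirm that blood was taken first, segments were drained separately and solids were removed in the same way throughout. I will also note any food residue.

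Third, I will subtract plasma osmolality from gut osmolality for each animal. I expect small differences in resting fish, and I will check any odd tube for evaporation or mislabelling.

Fourth, I will tabulate means and confidence intervals for plasma and each segment, and plot the profiles with one line per fish.

Fifth, I will fit each gut variable with segment as a fixed effect and fish as a random effect, since samples from one intestine are related. That answers my supervisor's question, and I can treat any clear regional difference as a feature of the animals' physiology.

Friday's summary will give these as resting values for fasted, captive-bred halibut at 8 °C and surface pressure. The samples we already have are sufficient for that job.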